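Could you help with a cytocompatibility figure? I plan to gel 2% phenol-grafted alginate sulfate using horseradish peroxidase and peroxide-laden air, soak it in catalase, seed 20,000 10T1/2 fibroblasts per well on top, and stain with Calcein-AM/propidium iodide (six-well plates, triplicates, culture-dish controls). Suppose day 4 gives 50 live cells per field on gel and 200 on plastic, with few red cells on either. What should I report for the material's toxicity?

Let's follow one fibroblast as it settles onto the gel. In the first minutes it could meet leftover peroxide from gelation. That would matter if enough survived to injure it, but peroxidase has been consuming it and the catalase soak should clear the rest, provided the soak has time to reach through the gel. We can rank that as unlikely.

Over the next few hours, our cell needs a grip. On plastic it finds adsorbed serum proteins, engages its integrins and spreads. On the gel it finds a soft, hydrated, negatively charged polysaccharide with no integrin ligands of its own. Sulfate and phenol groups can capture some protein, but we can't assume they give anything like the same hold. The cell may well stay rounded, divide slowly or clump with neighbours, then leave with a medium change or staining rinse. This could easily explain the whole gap, since fourfold is only two missed doublings, or one missed doubling with half the cells attaching.

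Now suppose our cell dies on day 1. It lets go and is aspirated long before propidium iodide arrives. So on day 4 we only see cells that stayed, and few red cells cannot exclude earlier death. A healthy cell that never attached and a poisoned cell that detached leave the same empty space.

We should therefore report that the gel carried about 25% as many live adherent cells as plastic on day 4, with high viability among those remaining. We shouldn't call that 25% viability or 75% toxicity. Weaker attachment and growth is the likeliest explanation, but toxicity needs its own test. For that, we expose cells already attached to plastic to gel extract or gel in an insert, alongside untreated and toxic controls. We can also count attached and floating cells, with viability staining, at 4 and 24 hours before any rinse.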